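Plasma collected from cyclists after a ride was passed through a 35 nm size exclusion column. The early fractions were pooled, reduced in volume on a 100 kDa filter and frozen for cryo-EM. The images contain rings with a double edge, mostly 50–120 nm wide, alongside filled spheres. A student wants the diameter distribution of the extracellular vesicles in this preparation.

Each image sums material through the ice, so the proteins overlapping a particle number about concentration × footprint × thickness. Plasma that has only been filtered keeps enough protein to obscure LDL and degrade automated detection. Here the column removed the bulk protein beforehand, making the product small. It also depleted LDL, which this question does not need.

Ordinary sizing therefore applies. Segment the bilayers, exclude the filled lipoprotein spheres, and fit rings with a Hough circle transform. Calculate diameter as 2 × radius in pixels × pixel size, and check against manual annotations.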